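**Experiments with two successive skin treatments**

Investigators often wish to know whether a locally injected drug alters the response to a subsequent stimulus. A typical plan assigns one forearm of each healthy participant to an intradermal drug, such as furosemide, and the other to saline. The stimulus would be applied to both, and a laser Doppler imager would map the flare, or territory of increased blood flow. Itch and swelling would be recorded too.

Begin with a session that omits the stimulus, because comfortable, flat skin can still be responding. In healthy human forearms, 1 mg furosemide yields about twice saline's flare without itching or swelling. Laboratories differ on this, so measure it locally.

Inject 100 µl of each solution into opposite arms, scanning beforehand and every minute for ten minutes. Measure the contiguous area exceeding the site's baseline mean by two standard deviations, and compare within participants. Similar areas, without itch or swelling, support the ordinary design. With unequal responses, first try both solutions with and without the stimulus, plus a pH-matched vehicle. Subtract the unstimulated drug–saline difference from the stimulated one.

*A student asks, "Can I trust that subtraction, and what if it gives no clear answer?"*

It is a reasoned proposal that has yet to be validated here. A clearly positive remainder suggests sensitisation, but overlapping flares can conceal a real effect. If the estimate is imprecise, recruit more participants. If it stays near zero, report all four areas and state that sensitisation was not demonstrated.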